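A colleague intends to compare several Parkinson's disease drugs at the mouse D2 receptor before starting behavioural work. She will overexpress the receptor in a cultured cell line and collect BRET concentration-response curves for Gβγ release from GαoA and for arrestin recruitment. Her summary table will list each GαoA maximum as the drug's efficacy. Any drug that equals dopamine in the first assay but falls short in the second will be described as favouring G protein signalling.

First find out whether a known weak agonist looks partial in the GαoA assay. With the long D2 isoform overexpressed in HEK293 cells, very weak agonists can reach dopamine's maximum, in all likelihood because a little receptor activation is enough to saturate an efficiently coupled readout. She should anticipate the same with her mouse construct but test it, particularly as experience is mixed among laboratories. If it holds, her table would make unequal drugs look equal and ordinary partial agonists look biased.

1. Prepare the arrestin cells with extra GRK2, whose omission can remove about two thirds of the signal. One HEK293 recipe to adapt uses 0.25 µg D2L-NLuc, 2 µg GRK2 and 5.5 µg YFP-β-arrestin2 per 10 cm dish.

2. Test dopamine and aripiprazole up to about 10 µM in both assays, reading each after the same interval, such as 10 minutes.

3. Compare their maxima. If aripiprazole is clearly partial at GαoA, submaximal plateaus are informative, although stronger partial agonists may still look full. If it equals dopamine, order the drugs by arrestin maxima.

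4. Assess bias separately. One option is to fit each pathway to the operational model, Y = basal + (Em − basal)(τA)^n / [(τA)^n + (A + KA)^n]. Here A is concentration, τ is efficacy and KA is the functional dissociation constant. Share the system maximum Em and slope n across drugs.

5. Within each pathway, subtract dopamine's log(τ/KA) from each drug's. Subtract the arrestin difference from the GαoA difference, and test the result against zero. Its antilog gives the fold bias.

6. Name the G protein in every bias claim. Bias that survives normalisation at GαoA can be undetectable at Gαi1, and should not be written off as amplification.

She should proceed once the aripiprazole control is added and the plateau-based rule for bias is replaced.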